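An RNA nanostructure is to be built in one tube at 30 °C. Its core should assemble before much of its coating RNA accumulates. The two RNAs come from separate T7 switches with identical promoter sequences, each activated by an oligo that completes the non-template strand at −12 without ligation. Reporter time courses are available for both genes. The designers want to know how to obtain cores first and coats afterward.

Question 1. Will using less polymerase establish that order?

Answer. It slows both genes, so it cannot selectively hold back the coat.

Question 2. Which gene should change?

Answer. Rebuild the core gene with a continuous non-template strand and an activator that completes the template strand at −12. It should then run near intact speed. Leave the coat gene's non-template nick, which roughly doubles response time.

Question 3. Does this guarantee separate assembly stages?

Answer. No. The ratio is approximate and comes from few constructs. Measure each gene's onset and half-response time, then check that cores form within the gap.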